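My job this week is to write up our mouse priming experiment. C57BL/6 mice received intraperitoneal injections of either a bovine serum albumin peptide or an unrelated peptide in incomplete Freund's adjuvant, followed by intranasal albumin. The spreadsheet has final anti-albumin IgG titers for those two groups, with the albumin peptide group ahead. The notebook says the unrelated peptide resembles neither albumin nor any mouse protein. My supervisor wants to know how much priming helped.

I can't get that number from these groups. With T as the test mean, C as the control mean and A as the mean after adjuvant alone, all in log10 units, T − C = (T − A) + (A − C). My supervisor wants T − A, and nobody measured A.

Could I assume C equals A? No, because an unrelated peptide can take about half a log off the later response, which is threefold. It can do that without homology and without any detectable immunogenicity straight after priming. This rests on little evidence and may not apply to our peptide, so subtracting half a log would be just as unjustified. I'd worry less if ours had ever matched adjuvant alone through this entire regimen, but I have no such record.

For now I'll write that the groups differ, and propose this repeat.

1. I'll run both peptide groups together with the essential adjuvant-only group. A buffer group will show the adjuvant's contribution, and I'll include another unrelated peptide if space permits. Albumin dosing will be identical throughout.

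2. I'll size groups at 16s²/d² for 80% power. Assuming a standard deviation s of 0.4 logs and a target difference d of 0.5, that rounds up to 11 mice, plus some for multiple comparisons.

3. I'll fit an ANOVA, obtain Tukey intervals for the three contrasts and express each as 10^difference.

4. I'll write "enhanced" only if T exceeds both A and C. T close to A with a low C means control suppression, and loose intervals mean I still don't know.

5. At the end, I'll test for responses to the control peptide, which may emerge late, and compare albumin-specific cytokines between control and adjuvant-only mice.

6. I'll measure antibodies to individual albumin peptides too, in case priming changed specificity without changing total titer.

Mechanism can wait until I know which group moved.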